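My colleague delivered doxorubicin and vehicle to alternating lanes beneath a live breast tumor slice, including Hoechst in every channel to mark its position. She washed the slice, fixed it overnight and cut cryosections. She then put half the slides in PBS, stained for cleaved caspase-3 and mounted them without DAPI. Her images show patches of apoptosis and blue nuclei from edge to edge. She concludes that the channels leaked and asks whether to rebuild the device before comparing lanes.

These images do not establish a leak. Hoechst can stay localized through fixation and sectioning, then spread to every nucleus when buffer is added. Omitting DAPI does not prevent this.

She should warm an unused slide in a closed box with desiccant, air-dry it in darkness and image it without buffer, mountant or coverslip. If bands appear at the channel spacing, she can immunostain that section, align the images by edges and holes, and score caspase-3 at the transferred lane positions. Evidence for spreading is qualitative, so she should also photograph a spare section before and after wetting.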